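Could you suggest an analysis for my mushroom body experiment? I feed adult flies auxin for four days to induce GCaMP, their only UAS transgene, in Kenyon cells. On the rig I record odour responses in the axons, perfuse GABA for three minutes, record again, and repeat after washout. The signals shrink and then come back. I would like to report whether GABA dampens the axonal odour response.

Use the standard paired analysis. Calculate background-subtracted ΔF/F in the same axonal region before, during and after GABA. Average trials within each fly and report the paired change with a confidence interval, using washout to check for rundown.

Axonal calcium can conceal lost spiking after days of expressing an added ion channel. Your four days induced only the sensor, and the inhibition lasts minutes, so that slow adjustment is not at issue. The recordings you have answer your question, and a reversible decrease supports saying that GABA dampens the response.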